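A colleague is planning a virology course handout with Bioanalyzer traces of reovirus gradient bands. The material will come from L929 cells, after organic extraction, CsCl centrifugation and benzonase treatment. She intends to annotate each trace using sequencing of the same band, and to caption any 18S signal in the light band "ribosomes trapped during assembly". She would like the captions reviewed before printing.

That caption claims too much. Uninfected cells put through this procedure also give host RNA at that density, so surviving benzonase does not place an RNA inside a capsid. Have her process an equal number of uninfected cells identically, collect the matching gradient position, and show its trace and sequencing alongside. Only transcripts enriched over that mock should be marked as possible cargo, with a note that unselective packaging could escape the comparison. For the handout, change the caption to "18S rRNA, location not established".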